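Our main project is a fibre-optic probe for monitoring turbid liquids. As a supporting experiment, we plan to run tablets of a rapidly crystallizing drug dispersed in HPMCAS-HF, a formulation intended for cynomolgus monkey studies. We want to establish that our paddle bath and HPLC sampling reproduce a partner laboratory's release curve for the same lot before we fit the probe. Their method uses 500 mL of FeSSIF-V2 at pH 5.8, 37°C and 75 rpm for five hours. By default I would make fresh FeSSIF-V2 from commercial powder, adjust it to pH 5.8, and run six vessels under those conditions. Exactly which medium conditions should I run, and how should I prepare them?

My aim is to reproduce the partner's curve for the same lot, so any departure from their medium needs a reason that serves that comparison.

The polymer is more than a carrier. HPMCAS-HF dissolves only at around pH 6.5 to 6.8 and above, so at 5.8 release may be slow and incomplete, with little dissolved polymer to inhibit crystallization. That could matter for predicting exposure in monkeys, but I am not doing that here. Raising the pH would simply give me a different curve from theirs. Its succinate groups could acidify the medium, although a largely undissolved polymer should barely move 500 mL of roughly 55 mM maleate buffer.

The bile salt and lipids solubilize drug and can affect nucleation, but they do so in both laboratories, and commercial powder helps keep that consistent. Maleate absorbs in the low UV and the colloids scatter light, which may matter for the probe later. For now, HPLC separates the drug from the medium. A rapidly crystallizing drug could also precipitate after withdrawal or be lost on a filter, but sampling is part of the method I am reproducing, and a mismatch there is what this run is meant to reveal.

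Six vessels need 3 L, so 4 L leaves enough for blanks and any replacement volume. I will make the maleate, sodium hydroxide and sodium chloride buffer to the supplier's FeSSIF-V2 recipe, adjust it to pH 5.8, dissolve the specified mass of V2 powder and make up to volume. After the supplier's stated standing time, I will confirm the pH and warm it for use that day.

I see no risk that justifies changing the default. I will run six vessels, each with 500 mL of fresh FeSSIF-V2 at pH 5.8, at 37°C and 75 rpm for five hours, sampling as the partner does.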